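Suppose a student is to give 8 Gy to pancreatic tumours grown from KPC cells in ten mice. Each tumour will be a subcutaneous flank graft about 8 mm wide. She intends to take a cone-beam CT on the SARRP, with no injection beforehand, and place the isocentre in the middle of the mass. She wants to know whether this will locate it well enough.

1. Plain CT is the usual approach, but when does it fail?

It fails for tumours within the pancreas, which merge with adjacent organs. Spontaneous KPC tumours can be enhanced by giving intravenous Fenestra LC a day earlier, then contoured whole, dim areas included.

2. Does that difficulty arise here?

It does not. A graft under the flank skin bulges from the body outline, so it is visible without contrast.

3. What should she do?

She should take the unenhanced scan as planned and centre the beam on the bulging mass.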